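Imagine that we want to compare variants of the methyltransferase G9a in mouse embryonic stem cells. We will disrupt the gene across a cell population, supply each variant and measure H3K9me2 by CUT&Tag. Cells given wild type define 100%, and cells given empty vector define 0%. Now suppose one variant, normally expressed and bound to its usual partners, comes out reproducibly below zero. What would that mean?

It could simply be inactive, or even weakly active. In bulk EZH2-knockout K562 cells, empty vector leaves more H3K27me3 CUT&Tag signal than a catalytically dead rescue does, so subtracting it can push scores negative. For mouse G9a, that is a risk to check. Before interpreting the minus sign, run a known dead G9a at matched expression beside empty vector. If their signals match, either serves as zero. If empty vector is higher, rescore as 100 × (variant − dead)/(wild type − dead), and show empty vector on that scale too.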